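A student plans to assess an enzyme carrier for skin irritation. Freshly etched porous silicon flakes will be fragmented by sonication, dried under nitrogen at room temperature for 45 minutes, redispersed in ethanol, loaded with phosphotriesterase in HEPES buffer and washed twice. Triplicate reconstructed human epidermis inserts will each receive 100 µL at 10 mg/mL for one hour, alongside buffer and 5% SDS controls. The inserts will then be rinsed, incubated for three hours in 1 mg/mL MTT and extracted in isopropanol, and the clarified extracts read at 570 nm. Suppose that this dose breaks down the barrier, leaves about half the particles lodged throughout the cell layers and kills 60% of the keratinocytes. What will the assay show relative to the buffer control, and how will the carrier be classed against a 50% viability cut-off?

The epidermal MTT test was developed mainly on conventional chemicals. It assumes that the test substance largely rinses away and that whatever remains cannot reduce tetrazolium, so that formazan reflects living cells. Here, half the dose stays in the tissue, and freshly etched porous silicon is a reducing agent, with a large surface covered in silicon hydrides. It can convert MTT to formazan without any cells.

The question is whether enough reducing capacity remains to matter. Each insert receives 1 mg and retains 0.5 mg, or about 18 µmol of silicon. A typical 300 µL of MTT solution holds only about 0.7 µmol of dye, of which healthy tissue converts perhaps a few tenths of a micromole. Lifting apparent viability from 40% to above 50% therefore takes roughly 0.03 µmol of extra formazan, requiring well under 1% of the retained silicon to react.

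Preparation is unlikely to remove that capacity. Brief drying under nitrogen does not passivate the surface, and aqueous loading and washing oxidise it only partly. Adsorbed enzyme will not seal the pores against a small dye, while corrosion exposes fresh silicon. Particles lodged throughout the cell layers are within reach of the MTT, and clarifying the extract removes the particles but leaves their formazan dissolved.

The treated inserts will therefore probably read well above the true 40%, possibly approaching or exceeding the buffer control, and the carrier will be wrongly classed as non-irritant. Both planned controls will look normal because neither contains silicon. The student should test loaded particles in cell-free MTT and include particle-treated and untreated freeze-killed inserts. If that background is large, subtraction will be unreliable, and the assessment should rest on histology and a non-redox endpoint, such as ATP content checked for particle interference.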